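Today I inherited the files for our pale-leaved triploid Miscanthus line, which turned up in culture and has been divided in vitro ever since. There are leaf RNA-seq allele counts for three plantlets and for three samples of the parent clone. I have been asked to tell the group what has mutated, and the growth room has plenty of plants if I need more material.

I could intersect the three call sets, and for point markers I will. But these plantlets may have inherited different cell lineages, so a deletion seen only once could still dominate the growth room. I need three separate comparisons with the parent, looking for stretches of genes where a parental allele fades or vanishes. I'll keep every stretch above parental background and check its alleles and copy number in DNA. The line may prove uniform, but I won't know until I genotype a few dozen plants, sampling roots, rhizomes and leaves beside parental controls.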